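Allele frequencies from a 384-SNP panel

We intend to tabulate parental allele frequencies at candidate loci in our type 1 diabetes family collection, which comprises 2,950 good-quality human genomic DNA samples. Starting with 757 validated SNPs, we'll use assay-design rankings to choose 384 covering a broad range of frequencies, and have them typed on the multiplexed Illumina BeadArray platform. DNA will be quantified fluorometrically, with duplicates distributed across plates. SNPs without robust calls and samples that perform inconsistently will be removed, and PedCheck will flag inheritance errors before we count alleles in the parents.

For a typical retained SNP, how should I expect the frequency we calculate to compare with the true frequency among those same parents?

Because you are counting alleles in the very parents you want to describe, any discrepancy must come from wrong or missing genotypes. With good DNA and validated, well-ranked assays, retained BeadArray SNPs typically have very high call rates and error rates well below 1%. Duplicates and inheritance checks help remove the occasional bad assay.

Selective loss of one genotype could bias a count, but there is little room for that when calls are nearly complete. As a rough illustration, if 0.5% of parents went uncalled and all were heterozygotes, a true frequency of 0.200 would become about 0.198. Miscalling one allele in 0.2% of parents would shift it by at most 0.001. Choosing SNPs by design score and recruiting through diabetes determine which loci and people you describe, without distorting the measurement in those people.

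For a typical retained SNP, expect the calculated frequency to match the true parental frequency closely, within a few tenths of a percentage point, with no meaningful bias in either direction.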